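A probiotic E. coli strain that dies in blood serum after growth in rich broth can multiply in that serum after growth in glucose minimal medium. The mechanism is unknown, but testing broth cultures alone can overstate safety.

C57BL/6J mice learn fear more readily after watching others receive tones and shocks. Housing the observers alone from the previous day weakens their later learning, also for unknown reasons. Both outcomes depend on life before the test.

**Exercise**

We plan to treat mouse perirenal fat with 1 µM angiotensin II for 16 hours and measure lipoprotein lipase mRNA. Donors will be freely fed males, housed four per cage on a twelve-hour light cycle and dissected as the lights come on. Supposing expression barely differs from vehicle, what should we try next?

**Solution**

Every sample shares one prior history, and lingering effects of that history cannot show up as scatter. The donor's time of day takes the place of broth or housing. It could conceal suppression, leading us to call mouse fat insensitive.

In male rats, limited evidence shows that feeding does not guarantee a response. Fat responds when taken 6 or 12 hours after lights-on, but not at lights-on or mid-dark, probably following its phospholipase C β4 supply. For mice, this is only a suspicion. Before changing dose, compare collection at lights-on with collection six hours later. Keep food available, split each animal's fat between hormone and vehicle, and compare the treatment effects. If the rat pattern holds, later tissue should show stronger suppression.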